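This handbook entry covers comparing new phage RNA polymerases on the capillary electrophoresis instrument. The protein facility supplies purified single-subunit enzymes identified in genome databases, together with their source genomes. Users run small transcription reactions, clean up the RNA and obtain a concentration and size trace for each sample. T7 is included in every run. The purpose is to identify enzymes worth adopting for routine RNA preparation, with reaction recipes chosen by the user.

A trace shows what an enzyme made at one pH, and some phage polymerases peak sharply near 6.5. Standard T7 buffer can understate their output about two- to sixfold, whichever instrument measures the RNA.

1. Derive each promoter from a consensus of motifs upstream of several genes in the source genome. A fixed window before the capsid gene may cut the promoter short.

2. **Run every enzyme at pH 6.5 and 7.5 before ranking or rejecting it.** This matters most, because stopping at 7.0 can miss most of the increase. Add 6.0 and 8.0 if space permits. Use 37 °C unless the phage's habitat suggests cooler conditions.

3. Use 40 mM MES for pH 6.0–6.5 and HEPES for 7.0–8.0, since Tris buffers poorly below 7. Measure pH at reaction temperature with NTPs and magnesium present. Compare two buffers at one pH to expose effects of the buffer itself.

4. Titrate weak but active enzymes from pH 6 to 9 in half units, because whole units can skip a narrow peak. Extend the series if an endpoint wins. Then adjust promoter, temperature and magnesium.

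5. Purify all samples identically and load them in the same diluent, so that reaction buffers do not distort detection. Divide each candidate's best blank-subtracted yield by T7's best.

6. Confirm the leaders at the intended transcript length, using purified mass and a denaturing separation. Calculate usable yield as total mass × full-length fraction, since an enzyme that excels on short templates may make little intact long RNA. Where double-stranded RNA matters, measure it too, including T7 at matched pH.

The evidence for acidic optima is limited and rests on fluorescence assays, and their frequency is unknown. Your paired traces will show which enzymes benefit. If a later application fixes the pH, rank at that value.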